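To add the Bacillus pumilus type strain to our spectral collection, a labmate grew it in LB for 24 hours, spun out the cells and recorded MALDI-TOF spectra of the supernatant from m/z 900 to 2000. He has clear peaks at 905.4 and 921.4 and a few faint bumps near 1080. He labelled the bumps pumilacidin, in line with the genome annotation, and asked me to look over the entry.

The pumilacidin label should come off for now. This type strain can lack detectable pumilacidin despite carrying the genes, so the assignment needs chemical evidence from the strain itself. Nor can this spectrum establish absence, because pumilacidins stay mainly on the cells he discarded. I would repeat the work as follows.

1. Treat predicted products as candidates. Grow a confirmed pumilacidin producer alongside to show that the procedure works, and add other isolates to represent the species.

2. Use LB, tryptic soy and a glucose–glutamate production medium, including agar cultures. Sample several times between about 8 and 72 hours.

3. Extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, and measure supernatants separately. Use cyano-hydroxycinnamic acid matrix in positive reflector mode over at least m/z 800–3500.

4. Search surface extracts for the pumilacidin ladder, spaced by 14 Da around 1050–1150. Look there for plantazolicin near 1336.5 too, which this strain shows well from LB or tryptic soy agar. His two clear supernatant peaks fit sodium and potassium adducts of bacillibactin, whose protonated ion at 883.4 fell below his scan. That compound is widespread and does not identify the species.

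5. Check each assignment against medium blanks, adducts 22 and 38 Da above the protonated ion, and fragmentation. Leave anything unmatched unassigned.

6. If the ladder is missing, verify that the producer shows it and confirm the type strain's identity by protein fingerprinting. When both pass and every medium, time and fraction is negative, enter "pumilacidin not detected under the tested conditions."

Such an entry would not imply a bad extraction or a mislabelled culture, although it cannot exclude trace production. Few strains per species have been characterised this way, so the extra isolates are his check on how representative this one is.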